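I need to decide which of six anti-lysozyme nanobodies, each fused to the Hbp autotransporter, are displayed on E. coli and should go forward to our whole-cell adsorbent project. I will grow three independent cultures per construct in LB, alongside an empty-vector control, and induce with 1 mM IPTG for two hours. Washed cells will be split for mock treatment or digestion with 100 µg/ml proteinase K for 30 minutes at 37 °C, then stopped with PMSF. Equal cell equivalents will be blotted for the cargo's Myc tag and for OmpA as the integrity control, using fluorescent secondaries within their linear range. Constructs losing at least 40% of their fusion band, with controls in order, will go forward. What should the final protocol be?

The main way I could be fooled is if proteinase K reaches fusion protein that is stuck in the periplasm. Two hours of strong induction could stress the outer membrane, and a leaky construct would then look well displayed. I therefore need to ask whether a steady OmpA band really excludes a leak big enough to pass my threshold. Its topology suggests that it should, and only experimental evidence, so far limited, indicates otherwise. In cells stressed by difficult fusions, OmpA tends to survive even when roughly half of a soluble periplasmic protein is digested, possibly because its anchoring shelters it. An entirely internal fusion could lose 40% of its band with my control apparently in order.

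The check costs one more antibody. I will blot every mock and digested pair for SurA as well as Myc and OmpA, since leakiness varies with the construct and the empty vector cannot stand in for it. Fusion loss that merely matches SurA loss within replicate scatter will earn no credit. I will advance only constructs whose loss clearly exceeds that of SurA in the same samples, and whose unpermeabilized cells stain for Myc when a periplasmic control does not.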